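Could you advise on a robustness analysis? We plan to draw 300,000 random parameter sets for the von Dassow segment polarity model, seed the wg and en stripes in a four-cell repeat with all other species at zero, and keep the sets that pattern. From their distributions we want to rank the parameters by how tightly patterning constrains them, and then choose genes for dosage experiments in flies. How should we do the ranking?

Change the initial conditions before you rank anything. In this model, starting ci, ptc and their proteins at zero loses most of the sets that can form the pattern. A narrow parameter range among your survivors could therefore reflect what it takes to recover from an empty start, whereas embryos express ci and ptc before en.

For each draw, set EN and HH to zero and solve the five steady-state equations for ci, CI, CN, ptc and PTC. Put that solution in all cells outside the en stripe, wg cells included, and keep the five at zero inside it. Seed wg at 1 in one cell per repeat, and en and EN at 1 in the cell behind it. Start both WG pools at the balance of transport and decay for that wg stripe, though this seems to matter much less. Everything else stays at zero.

Expect roughly six times as many survivors. Compare each parameter's distribution in this larger collection with its sampling distribution, and choose your dosage experiments from the most strongly narrowed parameters.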